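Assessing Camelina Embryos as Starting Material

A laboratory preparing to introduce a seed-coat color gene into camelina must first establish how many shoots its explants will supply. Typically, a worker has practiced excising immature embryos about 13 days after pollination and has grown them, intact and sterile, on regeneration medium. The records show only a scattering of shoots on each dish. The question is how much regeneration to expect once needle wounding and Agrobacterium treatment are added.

The answer must come from embryos that receive both treatments. Pricking alone can about double shoot formation, and inoculation alone may change nothing, yet together they can give around five times the untreated yield. Subtracting an allowance for infection damage from the practice counts can therefore move the estimate in the wrong direction. Testing one factor at a time also misses the interaction.

Cross pricking with inoculation to make four treatments, each with at least three dishes of 20 embryos. Prick immediately before inoculating. After co-cultivation, allow four weeks for shoot initiation, two for elongation, and four for rooting. All groups receive 150 mg/L Timentin, and none receives hygromycin.

Divide each dish's adventitious shoots by its starting embryos, and check whether inoculation adds more in pricked than in intact tissue. Expected production equals embryo number multiplied by the pricked, inoculated mean.

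The stimulation is not firmly established and may arise from the accompanying media or handling, which a pricked, mock-inoculated control can test. Measure it afresh for each genotype and strain, and estimate transgenic recovery under selection separately.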